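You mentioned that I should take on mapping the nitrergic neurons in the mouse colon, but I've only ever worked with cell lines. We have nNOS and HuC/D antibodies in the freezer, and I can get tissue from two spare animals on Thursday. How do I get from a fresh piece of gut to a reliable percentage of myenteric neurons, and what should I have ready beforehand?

Make whole mounts of longitudinal muscle with the myenteric plexus attached, and count what fraction of Hu-positive neurons contain nNOS. Before Thursday, get a Sylgard dish, minutien pins, fine forceps, spring scissors, a dissecting microscope, fresh 4% paraformaldehyde, donkey serum and secondaries. Check that your primaries have different hosts. If Hu is a mouse antibody, an isotype-specific secondary reduces background.

Put the colon in cold PBS, mark the oral end, flush it and open along the mesenteric border. Pin it taut, mucosa up; 1 µM nicardipine helps it relax. Fix for two hours at room temperature or overnight at 4°C, then wash. Peel off the mucosa and submucosa, then strip the circular muscle. Use the first animal for practice, and if peeling tears the plexus, leave the circular muscle on and image through it.

Block centimeter-long pieces for an hour in 10% serum with 0.5% Triton. Give primaries 48 hours at 4°C, starting around 1:500, and secondaries two hours at room temperature, washing well after each. Include a no-primary piece.

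Take 20x confocal stacks of systematically spaced fields, marking Hu cells before viewing nNOS. Count at least 500 neurons per region, keeping proximal and distal separate, and expect roughly 30 to 40%. Calculate percentages per mouse, treating these two as a pilot for five or six.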